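See an arrested fly larva moult after eating cholesterol, and you might declare that its hormone production lacked only raw material. But a pathway weakened throughout can also manage one moult, probably on leftover enzyme activity. Follow those larvae further and they stall.

Now take permeabilized mouse retrovirus particles copying RNA into DNA. Add more of a core stabilizer and you recover more intact cores, but without the right ribonucleotides, synthesis stays poor. We don't know why. These cases share a mistake in inference: an easy achievement is accepted as evidence of a harder one.

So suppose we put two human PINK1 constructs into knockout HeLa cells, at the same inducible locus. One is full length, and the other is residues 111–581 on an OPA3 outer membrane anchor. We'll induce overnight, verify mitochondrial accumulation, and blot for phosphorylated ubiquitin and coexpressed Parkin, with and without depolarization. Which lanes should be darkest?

Accumulation is our easy achievement, the single moult or the sturdy core, and phosphorylation is the harder one. Rank the lanes by protein and you'll bet on the anchor in both conditions, perhaps very wrongly.

The analogies can't tell you what PINK1 needs, so here it is. The better predictors are delivery through the TOM import complex and an intact helix, starting at Ile111, predicted to pack against the C-terminal extension. Our fusion has the helix but probably bypasses TOM. Expect depolarized wild type to win, while both anchored lanes may be blank.

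Other laboratories report that such fusions recruit Parkin, so test that expectation. Add kinase-inactive D384A and an HSP60 presequence fusion of the identical fragment. Give vehicle or 10 µM CCCP for three hours, confirm OPA1 cleavage, and quantify PINK1 and phospho-Ser65 ubiquitin separately.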